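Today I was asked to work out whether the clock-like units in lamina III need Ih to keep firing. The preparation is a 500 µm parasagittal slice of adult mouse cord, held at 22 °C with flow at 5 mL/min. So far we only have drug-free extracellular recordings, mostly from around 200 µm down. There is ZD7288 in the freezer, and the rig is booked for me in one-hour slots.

Those slots won't do. At 10 µM, ZD7288 can need 70–90 minutes to shut down nearly all Ih in such slices. The bath exchanges quickly, but the drug probably reaches deep cells slowly. If I stop early, I could label dependent neurons resistant. A flat firing rate won't tell me the drug has finished acting either, since cells can fire through partial block.

The timing comes from very few cells, so I should check it first. I'll voltage-clamp a few neurons at our usual depth, temperature and flow, repeating 1.5-second steps from −60 to −130 mV as the drug washes in. Ih is the steady-state current minus the instantaneous current. I'll plot 1 − I(t)/I(baseline) and pick a time when it has flattened close to full block.

If patching that deep proves impractical, I'll use this schedule:

1. I'll collect a stable baseline from minute 0 to 10.
2. From minute 10 to 40, I'll apply 5 µM NBQX and 20 µM picrotoxin, with minutes 35–40 as my control. Otherwise, silence might just mean lost input.
3. From minute 40 to 130, I'll add 10 µM ZD7288, keeping both synaptic blockers in.
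4. I'll count spikes during minutes 125–130 and call a unit inhibited at 20% of its control rate or below.

Regular units get their own analysis. My criterion is an interval standard deviation divided by mean below 0.5, using burst onsets for bursting cells. I expect most irregular units to go quiet in the synaptic blockers alone.

Over two hours, a slice can run down or a unit can drift away, so I'll interleave full-length vehicle recordings and follow spike waveforms. Even then, I can only say that silencing supports Ih dependence, because long exposures can also affect other channels and transmitter release. If we change thickness, temperature, depth or concentration, I'll recalibrate. For now, I'm rebooking the rig in half days.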